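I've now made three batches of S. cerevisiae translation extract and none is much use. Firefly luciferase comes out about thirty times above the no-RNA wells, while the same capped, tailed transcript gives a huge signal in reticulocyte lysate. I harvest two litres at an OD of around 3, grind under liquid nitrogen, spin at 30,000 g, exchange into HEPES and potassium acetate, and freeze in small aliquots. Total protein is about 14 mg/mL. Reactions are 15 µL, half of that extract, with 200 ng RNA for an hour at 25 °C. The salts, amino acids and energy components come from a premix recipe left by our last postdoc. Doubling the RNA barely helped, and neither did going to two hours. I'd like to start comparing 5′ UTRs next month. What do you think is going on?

My best bet is that the inherited premix doesn't suit your extract, with magnesium the first suspect. Yeast translation has a narrow optimum, and being 1 mM off can cost much of the signal. The reticulocyte result largely clears your RNA.

I'd work through these in order:

- The salts may be wrong. Make the premix without them and cross 1 to 4 mM magnesium acetate, in 0.5 mM steps, with 80, 120 and 160 mM potassium acetate, counting what the extract contributes.
- Energy regeneration may have failed. Check for about 1 mM ATP, 0.1 to 0.4 mM GTP, 25 mM creatine phosphate, 40 µM of each amino acid and 2 mM DTT. Add fresh creatine kinase separately at 0.2 mg/mL, since it tolerates refreezing poorly.
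- The extract may be weak. Your 14 mg/mL is on the dilute side, and an exchange buffer containing only HEPES and potassium acetate could destabilise ribosomes. Include 2 mM magnesium acetate, 2 mM DTT and 0.5 mM PMSF throughout.
- The extract may be degrading your RNA. Add RNase inhibitor at about 0.5 U/µL.

The quickest test is one afternoon with your best batch. Run the salt grid with fresh energy components and inhibitor beside the old premix, and read at 30 minutes. If the fresh mix wins at the old salt concentrations, salts weren't the only problem. Also spike some finished reticulocyte reaction into yeast extract and into buffer just before reading, to check for signal quenching.

If nothing gives a severalfold improvement, remake the extract from cells at OD 1 to 1.5. Keep the powder frozen throughout grinding, thaw in minimal buffer, avoid the lipid layer and pellet, and pool only the most concentrated desalted fractions, aiming for at least 25 mg/mL.

For the UTR comparisons, pool enough extract for the whole series and titrate the RNA downwards. Your 200 ng may already be saturating, which could distort the differences.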